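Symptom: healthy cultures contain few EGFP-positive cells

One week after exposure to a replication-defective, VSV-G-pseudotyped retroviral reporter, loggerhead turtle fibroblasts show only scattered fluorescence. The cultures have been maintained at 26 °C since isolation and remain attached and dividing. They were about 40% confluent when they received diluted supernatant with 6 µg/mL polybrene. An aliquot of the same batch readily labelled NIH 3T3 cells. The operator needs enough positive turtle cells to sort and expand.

The usual response is to concentrate the vector or add more polybrene, but this uses up stock, risks toxicity and leaves the likeliest cause untouched. Mammalian retroviral vectors deliver genes poorly at 26 °C. The mouse control, infected in its own warm incubator, would not reveal that limitation.

Repeat the infection at biosafety level 2, changing only its temperature:

1. Apply the same inoculum to fresh cells at 40% confluence.
2. Transfer them to 37 °C, with humidity and 5% CO₂, for 16 hours. Anything from 12 to 20 hours is acceptable.
3. Remove the inoculum, feed with fresh medium and continue growth at 26 °C. Do not leave the cultures warm.
4. Assess fluorescence around day three and between days five and seven.

Something like one cell in three is a reasonable hope, but that figure is poorly established, so confirm the gain against a parallel plate infected at 26 °C. Warm some vector-free wells too, with and without polybrene. If both sets deteriorate, suspect heat and shorten the incubation or try 30 °C.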